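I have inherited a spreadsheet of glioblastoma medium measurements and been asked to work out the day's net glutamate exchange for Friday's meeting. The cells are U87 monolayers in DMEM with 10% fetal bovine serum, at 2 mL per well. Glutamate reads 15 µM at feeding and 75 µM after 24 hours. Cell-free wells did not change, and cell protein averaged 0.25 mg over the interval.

Glutamate went up, as it can with serum-grown lines in conventional medium. I would distrust a next-day sample from patient-derived monolayers in serum-free physiological medium, which can empty their 100 µM supply in about 3 hours. That behaviour varies among labs, so I check the actual endpoint, and mine shows accumulation. Nothing ran out, and I can use the normal subtraction.

The 60 µM rise times 2 mL is 120 nmol. Dividing by 24 hours and 0.25 mg, I will report an average net release of 20 nmol/hour/mg.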